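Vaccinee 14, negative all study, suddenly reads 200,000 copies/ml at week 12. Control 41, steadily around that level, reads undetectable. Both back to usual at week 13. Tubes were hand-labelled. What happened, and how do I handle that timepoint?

The tubes were almost certainly swapped: 14 and 41 are easily transposed, and the results are reciprocal and revert together.

Check the labels, plate map and data entry, then retest separate week 12 aliquots. If the mislabelling happened at collection, those will be swapped too, so confirm identity by STR or SNP genotyping against each subject's other samples. Vaccine-specific antibody may also distinguish them.

If identity is confirmed, reassign the results with a documented correction, keeping the originals. Otherwise, treat both as missing and show a sensitivity analysis using the recorded values. Don't count 14 as a breakthrough on this result.

Flag other assays from those draws, and switch to preprinted barcodes.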